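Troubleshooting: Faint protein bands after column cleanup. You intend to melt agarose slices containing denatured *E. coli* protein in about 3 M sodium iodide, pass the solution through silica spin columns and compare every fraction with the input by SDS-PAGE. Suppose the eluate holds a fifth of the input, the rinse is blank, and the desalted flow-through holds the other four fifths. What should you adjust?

Strengthen binding by raising the salt to 5 M NaI and 1 M NaCl. To reach those concentrations, mix each volume of gel with 10 volumes of 7.5 M NaI and 4 volumes of 3.75 M NaCl. Missing reductant is the first suspect when the eluate is weak and the flow-through and rinse are also nearly empty. Here, however, all the missing protein is in the flow-through, so it was never captured, and a thiol does not reduce that loss. Repeat with the stronger salt and confirm that the flow-through lane fades.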